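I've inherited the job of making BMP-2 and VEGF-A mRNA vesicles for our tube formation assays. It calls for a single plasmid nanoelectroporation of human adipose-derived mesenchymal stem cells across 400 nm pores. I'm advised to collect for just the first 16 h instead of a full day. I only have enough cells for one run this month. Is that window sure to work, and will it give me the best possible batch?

I can rely on it as a working method. With these cells and transcripts, a 0 to 16 h collection gives vesicles that produce protein in recipient cells. I can't call it the best possible window, because it hasn't been shown to be the optimum.

The reason to stop before a full day is solid, though. Vesicle mRNA peaks at roughly 8 h and then drops fast, and particle release peaks at roughly 12 h. By 16 h I have caught both. If I carry on, I mix in vesicles with little cargo and bring my average down. I shouldn't be tempted by strong expression in the cells, which lasts more than a day, or by impressive counts, which poration produces even without plasmid.

My setup matches the one this timing applies to, so I'll put all my cells into production. I'll porate at 18:00, go straight into α-MEM plus 2% exosome-depleted FBS at 37 °C, and harvest at 10:00. Then I'll spin at 2000×g for 30 min and finish with tangential flow filtration and size exclusion at 4 °C.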